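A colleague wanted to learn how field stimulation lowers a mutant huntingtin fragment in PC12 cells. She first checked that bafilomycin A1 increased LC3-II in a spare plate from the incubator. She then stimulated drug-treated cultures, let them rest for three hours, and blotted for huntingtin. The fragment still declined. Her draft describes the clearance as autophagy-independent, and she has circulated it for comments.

The conclusion needs evidence that the inhibitor was working while current flowed. Stimulation can pull LC3-II in bafilomycin-treated cells almost back to vehicle levels, and the spare plate could not have shown that. Reprobing the existing lysates would not settle the matter, because the marker could have built up again during the rest.

She should repeat the experiment in fragment-expressing cells, crossing vehicle or bafilomycin with sham or stimulation. The drug must stay on throughout, and all dishes must be lysed as stimulation finishes. After normalizing LC3-II to a loading control, she should confirm a clear drug-induced rise under sham. She can then divide the drug-minus-vehicle difference in stimulated dishes by the same difference in sham dishes.

A value near one across replicates, with continued huntingtin loss, would support her interpretation. A value well below one would leave the block unverified, and she should withdraw the claim, although autophagy would not thereby be proven. This interference has little independent confirmation and may not occur in PC12 cells, which the repeat will establish.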